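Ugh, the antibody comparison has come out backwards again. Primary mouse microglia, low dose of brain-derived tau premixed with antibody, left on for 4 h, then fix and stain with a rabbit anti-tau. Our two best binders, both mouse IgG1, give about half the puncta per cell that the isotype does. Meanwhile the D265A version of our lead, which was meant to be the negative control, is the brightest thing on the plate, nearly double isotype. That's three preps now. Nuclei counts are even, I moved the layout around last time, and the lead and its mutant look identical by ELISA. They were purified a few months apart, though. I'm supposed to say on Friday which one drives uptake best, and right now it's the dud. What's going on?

Your binders are probably working. Staining at 4 h reflects uptake minus degradation, and Fcγ receptor engagement promotes lysosomal clearance, so an effective IgG1 can leave fewer puncta. D265A complexes probably still get in but are poorly degraded, so tau piles up. Epitope masking alone wouldn't explain the gap, since lead and mutant should mask equally.

If you have cells, add anti-CD16/32 from 1.5 h beforehand, titrating up to about 3 µg/ml. Tau in the lead wells should rebound, possibly above isotype. Separately, add 100 nM bafilomycin from 1 h beforehand, with and without antibody. A rebound supports lysosomal clearance but isn't a clean uptake score, because basal degradation is blocked too. For uptake itself, also measure tau loss from the medium.

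If blockade changes nothing, run both lead and mutant on SEC and check endotoxin, repurifying if either is poor, since ELISA can miss a bad batch. To check masking, preincubate immobilised tau with each antibody, and switch to a noncompeting detection antibody if the rabbit signal drops. Also stain a D265A well without the rabbit primary to catch secondary cross-reactivity with mouse IgG, and stain before and after permeabilisation in different colours to separate surface from internal tau.

I wouldn't pick D265A. Rank by net tau lowering, calculated within each prep as 1 minus the candidate/isotype signal ratio, ideally across doses to separate your two binders. Say on Friday that both reproducibly halve tau puncta, consistent with Fc-dependent clearance pending these checks, and that this assay doesn't measure uptake alone.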